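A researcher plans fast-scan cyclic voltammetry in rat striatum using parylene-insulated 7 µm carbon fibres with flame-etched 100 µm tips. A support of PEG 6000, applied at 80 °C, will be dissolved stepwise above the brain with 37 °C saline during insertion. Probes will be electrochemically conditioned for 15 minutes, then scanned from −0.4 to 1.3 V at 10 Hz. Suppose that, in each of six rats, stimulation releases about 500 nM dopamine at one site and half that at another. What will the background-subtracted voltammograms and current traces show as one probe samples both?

The detail that stands out is the PEG support, because dopamine detection depends on adsorption to exposed carbon, and a polymer film could reduce sensitivity or slow the response. For that to matter, however, a substantial layer would have to remain during recording. PEG 6000 is highly water soluble, is washed away with warm saline before each section enters the brain, and any traces will continue dissolving in tissue. Conditioning to 1.3 V also renews the carbon surface. Applying it at 80 °C will not harm the fibre or the parylene. Even a small, stable loss of sensitivity would affect both sites alike, since the same probe samples them, and so would leave their ratio intact.

The recordings should therefore show ordinary evoked dopamine signals. At the usual scan rate of about 400 V/s, the background-subtracted voltammograms will have an oxidation peak near +0.6 V against Ag/AgCl, where dopamine becomes dopamine-o-quinone, and a smaller reduction peak of opposite sign near −0.2 V on the return sweep. The shape and peak positions will be essentially the same at both sites.

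Current at the oxidation potential, sampled every 100 ms, will rise during stimulation, peak around the end of the train, and return towards baseline within a few seconds as transporters clear the dopamine. Both 250 and 500 nM are well above the usual detection limit of a few tens of nanomolar and within the approximately linear range. As a rough estimate, a tip this size gives around 10 nA per micromolar, or about 5 nA and 2.5 nA here, although the exact values require calibration.

Absolute currents will vary among the six rats with the individual probes, but within each animal the same dopamine signature should appear at both sites, about twice as large at the stronger one.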